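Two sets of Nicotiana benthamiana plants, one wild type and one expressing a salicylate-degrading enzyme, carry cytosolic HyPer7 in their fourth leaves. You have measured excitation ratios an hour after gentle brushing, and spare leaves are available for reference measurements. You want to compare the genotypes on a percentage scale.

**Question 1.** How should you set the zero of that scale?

Use 10 mM DTT only where it lowers the ratio below mock at three minutes, checking each genotype and condition.

**Question 2.** Why check?

DTT can oxidise HyPer7 in salicylate-depleted leaves, inflating the zero and understating their oxidation. The evidence is limited, so your mock comparison decides.

**Question 3.** What if DTT fails?

Use cytosol-targeted ascorbate peroxidase without DTT, after verifying that it lowers the ratio against an enzyme-free control. Failing that, apply wild-type endpoints to both genotypes, labelled wild-type-referenced. If their peroxide maxima differ, report ratios relative to wild-type mock.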